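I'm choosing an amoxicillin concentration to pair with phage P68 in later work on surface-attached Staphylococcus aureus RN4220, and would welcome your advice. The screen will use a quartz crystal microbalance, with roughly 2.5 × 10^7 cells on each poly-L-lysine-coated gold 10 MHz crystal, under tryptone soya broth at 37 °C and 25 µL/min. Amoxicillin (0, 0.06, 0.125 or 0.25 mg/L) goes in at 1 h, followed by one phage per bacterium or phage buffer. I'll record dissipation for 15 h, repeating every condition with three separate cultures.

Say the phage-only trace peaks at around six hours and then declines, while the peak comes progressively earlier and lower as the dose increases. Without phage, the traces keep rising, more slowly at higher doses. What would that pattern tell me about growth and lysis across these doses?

Drug supply is the first thing to size up. At 0.06 mg/L, the flow delivers about 90 ng per hour, or roughly 10^14 molecules, against perhaps 10^11 penicillin-binding sites initially. RN4220 lacks beta-lactamase, so depletion is unlikely while dosing continues.

Sensor saturation comes next. The starting cells cover roughly 0.2 cm², and the shear wave penetrates only about 0.2 µm, so a few doublings could crowd the sensed layer and compress the response. However, the phage-free traces keep rising and remain ordered by dose. Neither saturation nor exhausted broth therefore explains a decline confined to phage-treated crystals.

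Finally, the peak marks where signal loss overtakes gain. Slower growth alone can make that crossover earlier and lower, without any faster phage replication.

The pattern thus indicates that amoxicillin progressively slows growth without stopping it, that P68 still lyses cells at every dose, and that the combination reaches net lysis sooner with less accumulated biomass. It does not by itself establish synergy. A reasonable choice is 0.125 mg/L if its peak is clearly advanced, since it preserves host growth, or 0.25 mg/L if the earliest decline is the priority. Endpoint viable counts would establish the extent of killing.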